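When does a supporting ingredient become a participant? Assays of transport-vesicle formation commonly contain over 100 mM acetate. This ion can sit in the coat-protein pocket that recognises cargo, so it possibly crowds out both the cargo and weak drugs aimed there, making each seem less effective.

Certain positively charged dyes generate hydrogen under light only when clustered. Ascorbate is supplied as their electron source, but at molar strength it can disperse the clusters, probably by replacing the ions that bind them together. In both systems, numbers can make up for weak affinity.

**Worked case**

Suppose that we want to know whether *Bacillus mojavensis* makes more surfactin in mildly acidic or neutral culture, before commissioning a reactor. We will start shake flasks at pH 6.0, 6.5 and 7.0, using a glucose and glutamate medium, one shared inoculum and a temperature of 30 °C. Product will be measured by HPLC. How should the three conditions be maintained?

Resisting days of metabolism takes roughly 100 mM buffer, far more than the product. At that excess, incidental interactions may govern output. The buffer thus corresponds to acetate or ascorbate, and surfactin to captured cargo or hydrogen. There is an added difficulty, because matching pKa values would put MES only in the acidic flasks. Inhibition would then mimic a preference for neutrality and misdirect the reactor work.

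In the related *B. subtilis*, 100 mM MES can suppress surfactin and lower mycosubtilin about sixfold compared with MOPS, whether directly or through an impurity. Suspect the same here until a comparison at equal starting pH settles it. Build the series on 100 mM MOPS alone, with an unbuffered control, and accept some drift. MOPS is weak at 6.0, so holding that value requires automatic titration. Record pH and titre every 12 hours for at least 72, because surfactin may rise only after 48, and lipopeptides such as mycosubtilin can fall again.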